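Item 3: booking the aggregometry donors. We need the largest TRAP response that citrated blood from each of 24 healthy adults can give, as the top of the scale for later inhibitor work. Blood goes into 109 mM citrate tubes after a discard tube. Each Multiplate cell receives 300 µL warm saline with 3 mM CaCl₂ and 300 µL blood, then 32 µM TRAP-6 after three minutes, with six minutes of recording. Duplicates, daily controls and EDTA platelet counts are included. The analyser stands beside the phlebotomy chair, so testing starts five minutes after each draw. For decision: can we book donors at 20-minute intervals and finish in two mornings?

Twelve donors at 20-minute intervals fill about four hours, and three minutes of incubation plus six of recording fit comfortably into each slot if the duplicates run in parallel. The analyser has the capacity. What matters more is whether each reading will really be that donor's maximum.

Could the agonist or the anticoagulant hold it down? TRAP-6 at 32 µM is a strong, standard stimulus, and the calcium in the diluent partly offsets the citrate. The discard tube limits contamination from the puncture, while the EDTA counts will identify donors whose signal is low because they have few platelets. None of these needs attention.

What could lower all 24 results while leaving the duplicates tight and the daily controls in range? Every sample will be only five minutes old. Platelet responsiveness is unsettled just after venepuncture and anticoagulation, and whole-blood impedance responses can be lower or more variable during that period, which is why blood normally rests for about half an hour before Multiplate testing. The three minutes in the cell do not replace that rest. Duplicates would share any depression, and instrument controls say nothing about the state of a donor's platelets.

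The size of the effect with a stimulus as strong as TRAP is uncertain, and it could be modest. However, these values are meant to define the top of a scale. Later inhibitor samples will probably stand longer during preparation and drug incubation, so they could exceed the supposed maximum or make inhibition look weaker than it is.

Does resting the blood cost a third morning? It does not, because one tube can stand while the next donor is bled. Draws at 9:00, 9:20 and 9:40 become tests at 9:30, 9:50 and 10:10, and each session ends only 25 minutes later than planned.

Book the donors at 20-minute intervals over two mornings, but let each tube rest undisturbed at room temperature for 30 minutes before testing, and keep that same draw-to-test interval in the inhibitor work.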